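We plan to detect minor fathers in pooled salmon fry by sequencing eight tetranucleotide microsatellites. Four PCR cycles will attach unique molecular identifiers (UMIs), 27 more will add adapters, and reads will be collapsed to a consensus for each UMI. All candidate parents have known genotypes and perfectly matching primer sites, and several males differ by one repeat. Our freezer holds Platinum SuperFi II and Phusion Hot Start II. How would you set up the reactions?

Null alleles are the usual fear in parentage work, but your matching primer sites take care of that. I would look instead at the copying that happens while the labels are being attached. Voting among copies removes late mistakes well, whereas an early one can be inherited by a whole family and win the vote. Nor does an accuracy rating for one kind of mistake tell you how often another occurs.

Your early copier is the barcoding polymerase. Its fidelity rating describes substitutions, but your trouble is stutter, the slippage that usually drops one repeat. A slip-prone enzyme could credit a male with offspring he never sired.

In UMI sequencing of tetranucleotide repeats, barcoding with SuperFi II can give twice the stutter of Phusion, although both proofread and carry a DNA-binding domain. Nobody knows why. Those four cycles can matter more than the 27 that follow, even in raw reads, and consensus leaves the ratio about the same. The evidence is narrow, so for your salmon loci this is a suspicion to test.

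Start with 0.1 U of Phusion and 1 ng of DNA per 10 µL barcoding reaction. Run both enzymes on the same individual parents, keeping the adapter enzyme fixed. At each locus, divide the reads one repeat short by all assigned reads, then repeat after consensus with at least three reads per family. Choose the enzyme and set your paternity thresholds from those figures.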